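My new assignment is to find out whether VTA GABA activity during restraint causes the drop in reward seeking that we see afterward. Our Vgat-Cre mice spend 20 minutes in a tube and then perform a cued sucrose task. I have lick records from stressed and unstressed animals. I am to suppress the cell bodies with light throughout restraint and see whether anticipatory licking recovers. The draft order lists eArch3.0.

Twenty unbroken minutes of light is what stands out. In these neurons, eArch3.0 can lose its grip inside a minute, so a failed rescue would tell me little. I am changing the order to Cre-dependent AAV5-eNpHR3.0, which can sustain suppression for about 30 minutes at roughly 10 mW. Arch's large currents elsewhere do not establish endurance here.

Support for this choice is limited and labs disagree, so an optrode pilot comes first. After at least four weeks of expression, I will find responsive units with brief pulses, then leave the 532 nm light on for the whole restraint. I will compute 100 × light-on firing / light-off firing, in bins of seconds for the first minute and minutes thereafter. The reference must also be recorded under restraint, because stress shifts firing.

I want every bin below 100% in Bonferroni-corrected one-sample tests, with no upward drift. Fluorophore-only controls get matching light. Since the sucrose task follows light offset, I will also record that period for rebound.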